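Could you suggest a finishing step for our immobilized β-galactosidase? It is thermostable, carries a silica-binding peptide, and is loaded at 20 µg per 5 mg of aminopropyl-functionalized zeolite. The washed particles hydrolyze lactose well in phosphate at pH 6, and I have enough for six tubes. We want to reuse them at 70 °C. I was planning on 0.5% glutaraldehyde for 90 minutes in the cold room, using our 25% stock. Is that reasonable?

Yes, 0.5% is a sensible starting point. A short, cold treatment at that strength can fall short on bare zeolite, which has no amines. There, the enzyme stays permanently only if protein molecules become linked into a network, and that can take about 10% glutaraldehyde. Your zeolite carries aminopropyl groups, so each enzyme can be joined directly to the surface. You have no such reason to start with a high concentration.

1. Wash the loaded particles with 50 mM phosphate, pH 6, and assay a sample for starting activity. Reserve one tube as a control that receives buffer alone.
2. Calculate the stock volume as final volume × target concentration ÷ stock concentration. For 100 µL at 0.5%, mix 2 µL of your stock with 98 µL of buffer in a fume hood.
3. Resuspend one 5 mg pellet in this solution and rotate it for 90 minutes at 4 °C.
4. Wash three times with 500 µL of buffer.
5. Expose aliquots of the treated and control particles to 1 M betaine, pH 6, for three five-minute rounds at room temperature. Save the eluates. Buffer washes cannot confirm attachment because the peptide withstands them unaided.
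6. Assay the eluates and particles, and compare their sum with the starting activity. The control must release enzyme for this check to be informative, which is worth confirming on a modified surface.
7. Follow both preparations through repeated lactose reactions at 70 °C.

The best dose depends on the enzyme and support, so use your spare tubes for a small titration around 0.5%. Go higher if activity appears in the treated sample's eluates. If total recovered activity falls instead, suspect inactivation or restricted diffusion and try less. If the enzyme stays bound and active at 0.5%, carry on with your plan.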